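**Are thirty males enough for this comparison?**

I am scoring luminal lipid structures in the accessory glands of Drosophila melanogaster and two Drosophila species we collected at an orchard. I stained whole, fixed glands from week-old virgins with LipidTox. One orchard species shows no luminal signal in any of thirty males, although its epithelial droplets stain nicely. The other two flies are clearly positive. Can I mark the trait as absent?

**Best answer:** Mark it unknown. All thirty males may share a wall that blocks dye, and stained epithelium does not prove that any reached the lumen. Puncture additional glands, with melanogaster as a handling control, and restain with LipidTox at 1:50 for an hour. Image beside the puncture, checking that contents remain. Stained luminal structures establish presence. Absence requires that opened glands stay negative with both LipidTox and a second dye (LysoTracker Deep Red, 1:100, one hour), and that differential interference contrast shows nothing resembling the melanogaster structures.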